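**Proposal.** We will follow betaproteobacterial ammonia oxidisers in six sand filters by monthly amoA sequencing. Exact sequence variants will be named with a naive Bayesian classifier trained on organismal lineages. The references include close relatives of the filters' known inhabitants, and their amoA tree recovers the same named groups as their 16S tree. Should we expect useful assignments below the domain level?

**Review.** This borrows organisms' names for a functional gene, which can go badly when similar sequences belong to unrelated hosts. The classifier's votes are then probably divided among those hosts. With nrfA, whose clades cross phyla, many OTUs are left as Bacteria, and the answer is to prefix every rank with the gene clade.

That failure requires the two histories to conflict, and your trees recover the same groups. A variant's nearest references will share a lineage, so their votes will reinforce each other. Clade prefixes would mostly repeat what the names already say.

I expect useful assignments for variants with close references. Train on the plain lineages as proposed, and report the deepest rank that passes your usual cutoff.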